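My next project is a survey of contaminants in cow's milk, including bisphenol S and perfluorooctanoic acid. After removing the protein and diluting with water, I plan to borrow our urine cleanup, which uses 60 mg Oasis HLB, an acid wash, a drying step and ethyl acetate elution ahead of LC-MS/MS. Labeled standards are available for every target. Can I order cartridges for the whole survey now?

Order only a few at first. From urine, that cleanup yields much less of both compounds on HLB than on 30 mg Bond Elut Plexa, whereas 5-hydroxy-imidacloprid goes the opposite way. Milk could show similar losses, and good results for other targets would not reveal them.

Try both cartridges with pooled milk. In triplicate, add the labeled standards either just before loading or to the eluate before evaporating it. Calculate cartridge recovery as 100 × before-loading area / eluate-spike area.

Buy HLB if your priority targets approach 100%, and switch only if Plexa remedies a large loss in milk.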